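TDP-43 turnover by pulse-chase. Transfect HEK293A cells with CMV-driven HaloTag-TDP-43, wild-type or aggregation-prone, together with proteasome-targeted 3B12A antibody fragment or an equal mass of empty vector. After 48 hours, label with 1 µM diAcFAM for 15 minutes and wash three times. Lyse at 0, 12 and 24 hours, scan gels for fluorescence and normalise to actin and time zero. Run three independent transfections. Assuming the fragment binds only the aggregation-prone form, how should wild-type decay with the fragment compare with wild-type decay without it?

Your pulse-chase relies on a label that stays attached, a pulse that ends cleanly, and a protein that remains extractable and is cleared by machinery with spare capacity. The HaloTag bond is covalent, and wild-type TDP-43 should be recovered well in a denaturing lysis buffer, so it is a reasonable fit.

Spare capacity deserves a thought, because a strongly expressed, proteasome-targeted fragment could compete with other substrates and slow wild-type clearance without binding it. It would have to occupy a substantial share of the cell's degradation capacity to do so. HEK293A cells have abundant proteasomes and routinely clear overexpressed degron-bearing proteins, so I would expect a small effect at most. The aggregation-prone TDP-43, which is likelier to disturb proteasomes or autophagy, is in separate wells and cannot affect this comparison.

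TDP-43 also differs from a simple soluble reporter in that it self-associates, so wild-type molecules could be carried off with a bound partner. However, these wells contain no aggregation-prone construct to act as that partner. A sizeable share of the wild-type protein would have to adopt the recognised form, which goes against your binding assumption.

Finally, normalising to actin treats growth as loss, since new cell mass dilutes the labelled pool. One doubling in 24 hours would halve the ratio without any degradation. That matters for an absolute half-life, but it applies to both arms, and the fragment is unlikely to change growth much in cultures already fairly dense two days after transfection.

You should see essentially overlapping wild-type decay curves with and without the fragment, with similar fractions remaining at 12 and 24 hours. Modest differences in starting expression will be removed by normalising to time zero. Report the rates as apparent turnover, and expect any clear acceleration by the fragment to be confined to the aggregation-prone form.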